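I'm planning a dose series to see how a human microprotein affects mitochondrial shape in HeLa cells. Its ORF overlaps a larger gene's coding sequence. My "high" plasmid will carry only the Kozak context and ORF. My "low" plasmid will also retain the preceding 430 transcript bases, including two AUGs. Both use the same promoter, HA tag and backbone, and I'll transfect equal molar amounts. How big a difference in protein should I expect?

Unequal gene dosage is what people usually ask about, but equal molar amounts of the same backbone make that an unlikely source of trouble.

The weaker assumption is that deleting a region removes only the inhibitory elements you know about. A stretch of sequence can contain obstacles and also help a site beyond them to be recognised. Delete it all and you get the net effect, whose sign you can't tell by counting obstacles.

Your two plasmids differ by two AUGs, but also by over 400 other bases. The gap could be smaller than you intend, or "low" could give a clear band while "high" gives nothing. If you trusted the labels, you would read the dose response backwards.

This can happen because ribosomes may scan past an internal ORF's start when it has only its Kozak context behind a short vector leader. The native sequence can promote expression strongly enough to override the cost of its AUGs. How it does so is unknown. With evidence from just one gene in one cell line, and plenty of small ORFs that express well alone, no one can promise you a fold change or even the order.

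Upstream AUGs do still repress within a given leader, so build your series on that. Keep the intact 430 bases in one plasmid, and mutate both AUGs in the same leader to make your new candidate for "high". Include the short construct as an unknown. Don't calibrate with transfected mRNA, which can compress the long leader's advantage, or with an extract, which can flip it. Measure protein and mRNA from all three plasmids in HeLa under your imaging conditions, and assign the dose labels from the blot.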